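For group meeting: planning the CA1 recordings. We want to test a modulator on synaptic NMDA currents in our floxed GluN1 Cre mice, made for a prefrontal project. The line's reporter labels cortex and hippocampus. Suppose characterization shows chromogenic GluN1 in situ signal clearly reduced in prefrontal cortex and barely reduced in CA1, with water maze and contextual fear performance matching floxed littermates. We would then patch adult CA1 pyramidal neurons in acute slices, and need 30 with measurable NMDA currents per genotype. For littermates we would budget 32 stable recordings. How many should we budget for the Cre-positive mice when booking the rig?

The littermate budget assumes that 30 of 32 stable cells have measurable NMDA currents. Using that number for Cre-positive mice requires nearly every CA1 pyramidal neuron to retain functional GluN1, and none of the characterization measures that directly.

The reporter says Cre has been active in hippocampus. Reporters can recombine more readily than a target allele, so CA1 might really be spared. But how much does the in situ reassure me? Chromogenic signal saturates, and CA1 is a densely packed layer with abundant GluN1 message. Intact cells interspersed with deleted ones could keep that band dark, while the same loss would be obvious among the more widely spaced prefrontal neurons. The prefrontal reduction shows that the probe can detect deletion, without showing that it is sensitive in CA1.

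Normal water maze and fear performance argue somewhat against extensive hippocampal loss, but a partly intact population could support both tasks. So all these observations are compatible with mosaic deletion, which may also accumulate into adulthood. The pipette samples single cells, and a neuron that has lost both alleles can give a stable recording with good AMPA responses and essentially no NMDA current.

I think that is a substantial risk, although I cannot infer the fraction. If half the cells are deleted, I need 64 recordings, and if two thirds are, I need 96. The responsive cells would also mostly be those that escaped deletion, so the modulator comparison would describe spared neurons in a mutant circuit.

I would provisionally book about 65 stable Cre-positive recordings, treating half as a planning guess. Before fixing the booking, I would patch about fifteen cells across three mice of the intended age, count how many with clear AMPA responses also have NMDA currents at +40 mV, and set the final budget to 30 divided by that fraction.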